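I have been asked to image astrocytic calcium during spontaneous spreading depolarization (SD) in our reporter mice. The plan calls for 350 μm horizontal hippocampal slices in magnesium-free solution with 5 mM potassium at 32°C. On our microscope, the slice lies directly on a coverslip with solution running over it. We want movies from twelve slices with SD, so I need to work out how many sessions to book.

I could assume that such excitable tissue will nearly always oblige, but the yield depends largely on species and chamber. Mice are the right animal, since submerged rat slices, even young ones, mostly give seizure-like events and little or no SD. My problem is the coverslip. With flow over the top only, I should expect SD in about one mouse slice in five, against four in five with flow on both sides.

Slices needed equal the target divided by the expected fraction. That means 12/0.2 = 60 as things stand, or 12/0.8 = 15 with two-sided flow. I will fit a dual-superfusion chamber and run it at 5–7 mL/min.

I will image CA3, where SD usually begins, for a full hour, because the first event often takes over half an hour. To count, an SD must show a negative DC shift of a few millivolts and a slowly travelling optical wave.

Better oxygenation may explain the benefit, but that is unproven, and the rates come from one laboratory. I will check my own yield before booking the remaining sessions.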